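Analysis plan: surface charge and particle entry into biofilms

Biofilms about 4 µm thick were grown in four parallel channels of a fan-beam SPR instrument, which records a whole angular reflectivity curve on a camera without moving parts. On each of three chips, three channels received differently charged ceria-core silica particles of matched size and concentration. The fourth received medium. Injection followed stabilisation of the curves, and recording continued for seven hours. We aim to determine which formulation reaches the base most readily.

The primary outcome will be the change in reflectivity at the dip minimum, R, which rises when particles scatter or absorb light near the gold. Resonance angle will be secondary. Camera detection still senses only the lowest 300–400 nm, where loosening can lower the angle for about eight hours regardless of penetration.

We will disable per-frame normalisation, fit each dip locally and calculate ΔR = R(t) − R(injection), subtracting the change in the same chip's medium channel. Formulations will be ranked by the size and speed of sustained increases exceeding control and between-chip variation. A falling angle will not count as failed entry or detachment.

The waveguide feature will not be scored, because it can be faint and disappear during exposure. Rounding of the total internal reflection edge also accompanies maturation and will not count as uptake.

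Support for this readout is narrow, and restructuring can also increase R. We will therefore verify depth by confocal imaging and extend a repeat to 24–48 hours, looking for an angle above baseline.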